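# Check tethering before attributing an ATG2A phenotype to lipid transfer

ATG2A both tethers membranes and transfers lipids between them. Expect published "transfer-deficient" mutants to have tethering defects in vitro as well. This rests on bench experience, so measure the size of any defect in your own mutant.

A mutant that impairs both activities cannot show which one is required, so attributing its failure to rescue a knockout to lost transfer overstates the evidence. Normal expression and localisation do not settle this, because neither measures tethering. Nor does a low transfer signal, which poor tethering can itself produce.

The cause of the tethering defect is unknown. It could be intrinsic to the mutants, or it could reflect poorly folded preparations or missing partners, in which case an in vitro test could reject a useful mutant. Whether it occurs in cells, or in equivalent mutants of ATG2B or yeast Atg2, is not established.

To check, run your purified mutant, wild type and a no-protein control side by side, at a few concentrations around 250 nM. In the same wells, follow tethering by absorbance at 405 nm and transfer by NBD dequenching. Include protein without liposomes to detect aggregation.

A workable reaction contains 25 µg/mL each of 100 nm donor and acceptor liposomes in 25 mM HEPES pH 7.5, 300 mM NaCl and 1 mM TCEP. Donors contain 66% DOPC, 30% DOPE and 2% each of NBD-DOPE and rhodamine-DOPE. Acceptors contain 60% DOPC, 15% each of DOPS and DOPE, and 5% each of PI3P and DGS-NTA. Follow fluorescence (485/535 nm) for 90 minutes at room temperature, add 0.5% DDM detergent and read the maximum 50 minutes later. Transfer is (F − initial F) / maximum F.

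- If tethering matches wild type and transfer is lost, failed rescue supports a transfer requirement, provided expression and localisation are normal.
- If both fall, check protein quality, then repeat both readouts for mutant and wild type with 100 nM WIPI4 or His-tagged LC3B. Each improves wild-type tethering and transfer, but whether either restores these mutants' tethering is not established.
- If transfer is normal, do not call the mutant transfer-deficient under these conditions.

You can skip the check if your exact mutant is known to tether normally under comparable conditions, or if you claim only that ATG2A is required. Otherwise, if tethering stays low or you cannot measure it, write: "Failed rescue is consistent with a requirement for lipid transfer, although impaired membrane tethering cannot be excluded."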